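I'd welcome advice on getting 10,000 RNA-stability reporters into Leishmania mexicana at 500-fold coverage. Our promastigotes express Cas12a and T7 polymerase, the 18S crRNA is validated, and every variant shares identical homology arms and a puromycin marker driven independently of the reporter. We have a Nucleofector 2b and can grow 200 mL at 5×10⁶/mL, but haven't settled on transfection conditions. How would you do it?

People often fear that destabilizing variants will be lost during drug selection, but your independently expressed marker takes care of that.

The harder constraint is that you need a fixed, large number of separate events from a limited input. That sets a minimum success rate, and below it no amount of dividing the material into further reactions will help. One efficient step doesn't guarantee that the whole procedure clears that minimum.

Your billion cells must give five million transfectants, so you need at least 0.5%. Cas12a with the customary Tb-BSF buffer gives about 0.05–0.07%. You could use the entire culture and reach only a tenth or so of your coverage.

Use Cas12a together with the Lonza Basic Parasite Nucleofector kit. The combination gives one transfectant per 70–100 cells, roughly 20-fold above Tb-BSF on the same instrument and program. This is one laboratory's finding and its cause is unknown, so buy ten reactions and begin with a single pilot, counted by limiting dilution.

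If that gives 1%, make the library in five kit cuvettes. For each, harvest 20 mL to obtain 10⁸ cells, wash once, and resuspend in 100 µL of kit reagent. Add 10 µg of linearized donor and 10 µg of crRNA template together in 20 µL, pulse once on X-001, and recover in 20–50 mL of medium.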